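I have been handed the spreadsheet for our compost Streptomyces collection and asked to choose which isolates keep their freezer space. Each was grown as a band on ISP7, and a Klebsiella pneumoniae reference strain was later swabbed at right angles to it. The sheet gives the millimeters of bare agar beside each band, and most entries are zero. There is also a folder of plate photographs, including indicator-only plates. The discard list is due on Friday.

Discarding is permanent, so I need to know what a zero means. It tells me only that Klebsiella grew next to the band. An indicator can do that and still be thinned or absent farther out, a paradoxical zone known to occur with these organisms on ISP7. Sorting by this column could send active isolates to the autoclave.

I will therefore reread the photographs from one end of each streak to the other. First I must check that the indicator-only streaks, on agar of the same kind and age, grew evenly. Their variation sets how much thinning I should believe. Then I will label every test stretch as normal, impaired or empty, and note its limits from the band's edge. End minus start gives its length, and I will total partial and complete inhibition separately.

Anything growing better near the band than beyond stays in the freezer for a repeat with fresh inoculum, although I cannot infer potency from that. Cropped photographs or uneven controls mean new plates. Only a streak matching its control throughout gets marked "inactive under these conditions."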